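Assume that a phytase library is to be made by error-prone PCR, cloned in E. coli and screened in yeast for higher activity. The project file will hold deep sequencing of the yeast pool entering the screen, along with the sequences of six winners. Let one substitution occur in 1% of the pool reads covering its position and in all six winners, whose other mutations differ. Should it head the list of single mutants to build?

Each winner is drawn from the starting pool. A mutation that has no bearing on success appears in one winner with its starting frequency f, and so in all k independent winners with probability f^k. Recurrence misleads when f is already high: at 0.9, six winners out of six would carry a neutral change about half the time.

Here the pool entering the screen has been measured, and f is 0.01. The probability becomes 0.01^6, or one in a trillion, so starting abundance cannot explain the pattern. Rank by recurrence as usual, and build this substitution first.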